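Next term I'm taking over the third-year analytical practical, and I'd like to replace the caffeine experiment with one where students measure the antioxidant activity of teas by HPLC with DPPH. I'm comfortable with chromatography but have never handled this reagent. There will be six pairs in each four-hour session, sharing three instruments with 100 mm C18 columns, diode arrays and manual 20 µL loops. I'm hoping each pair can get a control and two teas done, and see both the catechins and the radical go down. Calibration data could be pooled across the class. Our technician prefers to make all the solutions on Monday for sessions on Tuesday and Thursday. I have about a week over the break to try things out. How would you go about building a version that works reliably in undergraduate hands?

I would use two short methods, with two instruments running a catechin gradient and the third measuring DPPH isocratically. A single run is attractive, but the water-rich, acidic gradient that suits catechins can itself consume DPPH and erase its peak at the concentration used here. Have the technician weigh DPPH into amber vials on Monday and dissolve it on each session morning, since solutions fade. Eluents can be made on Monday, catechin standards frozen in slightly acidified aliquots, and tea brewed in class.

Start with 1 g of tea in 100 mL of water at 80 °C for five minutes, then filter and dilute about 40-fold. Green and white teas give clearer catechin peaks than black. Mix 0.5 mL with 1 mL of 0.5 mM DPPH (about 20 mg per 100 mL of methanol) and leave for 20 minutes in the dark. The control replaces tea with water, and each untreated tea replaces DPPH with methanol.

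For DPPH, try 80% methanol at 1 mL/min and 517 nm. For catechins, try 5 to 25% acetonitrile in 0.1% formic acid over ten minutes at 275 nm, followed by a 90% wash and re-equilibration. Dilute those aliquots threefold with 0.1% formic acid and filter, because 20 µL of strong methanol distorts early peaks.

Each pair needs three DPPH runs and four catechin runs. At 18 minutes per gradient, that is over three and a half hours per instrument, so share two brews across the class and run each untreated tea once per instrument. That leaves eight gradients each, or about two and a half hours, plus a standard for the pooled calibration. Give pairs booked injection slots with matching mixing times, and have them overfill the loop with 100 µL.

During your trial week, first find dilutions that consume 40 to 70% of the DPPH and leave measurable catechin peaks, raising both concentrations if the peaks are too small. Then check that controls agree within 5% over four hours, have a colleague follow the handout, and save those chromatograms as backup data.

If you want to try a single run, inject 0.5 to 3 mM DPPH on each instrument with an acid-free gradient that elutes it. Work above where the area ratio of radical (517 nm) to reduced form (330 nm) levels off, perhaps at 2.5 mM as injected. Strengthen the tea to match and check that the catechins still separate.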